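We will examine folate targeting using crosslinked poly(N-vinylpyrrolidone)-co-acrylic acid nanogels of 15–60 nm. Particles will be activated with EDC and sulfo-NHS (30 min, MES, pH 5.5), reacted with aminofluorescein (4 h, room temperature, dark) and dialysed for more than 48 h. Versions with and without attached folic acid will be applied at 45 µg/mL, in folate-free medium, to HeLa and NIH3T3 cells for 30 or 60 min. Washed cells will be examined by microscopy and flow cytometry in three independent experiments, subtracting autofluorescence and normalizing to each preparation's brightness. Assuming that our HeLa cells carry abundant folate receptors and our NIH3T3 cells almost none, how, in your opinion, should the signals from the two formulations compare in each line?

Let's count particles first. At roughly 1–10 MDa each, 45 µg/mL gives about 5–45 pmol per mL. If 100,000 HeLa cells carry around a million receptors each, we have only 0.2 pmol of sites. Particles won't run out, and multivalent binding should occupy many receptors within 30 minutes. Nonspecific uptake of these hydrophilic, anionic gels should be slow by comparison.

Could trapped dye survive dialysis and leak out later? PVP can bind dyes, but this network is water-swollen, and aminofluorescein is small and anionic near neutral pH. We allow over 48 hours for escape, against one hour with cells, so anything retained should mostly stay put. Free aminofluorescein is also far dimmer than its amide conjugate, making a substantial false signal unlikely.

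Acidic endosomes can dim fluorescein severalfold, which brightness normalization won't correct. However, surface-bound particles stay bright, so we expect this to narrow the difference without erasing it.

The folate nanogels should therefore give a clearly higher signal than the plain ones in HeLa, plausibly severalfold, at both times. In NIH3T3, both should give similarly low signals. We should describe this as cell-associated fluorescence, since it includes binding as well as internalization.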